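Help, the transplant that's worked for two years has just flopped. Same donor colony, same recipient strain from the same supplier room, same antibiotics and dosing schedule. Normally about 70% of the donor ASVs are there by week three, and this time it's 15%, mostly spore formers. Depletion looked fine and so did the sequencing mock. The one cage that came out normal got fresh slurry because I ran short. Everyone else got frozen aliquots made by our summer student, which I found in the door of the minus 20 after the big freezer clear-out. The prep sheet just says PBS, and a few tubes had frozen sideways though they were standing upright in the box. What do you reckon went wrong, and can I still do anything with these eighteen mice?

The frozen inoculum almost certainly lost viability. PBS gives no cryoprotection, a minus 20 door is poor storage, and the sideways ice suggests thawing and refreezing. Spores survive that, and your fresh cage clears the rest of the protocol.

You can probably rescue all eighteen. With ethics approval, repeat the antibiotics and washout, give fresh slurry on your usual schedule, and check at week three. Regavaging without antibiotics is gentler but less reliable. Treat controls alike and analyse this cohort separately. If age or first exposure matters to your endpoint, use them as a pilot.

Retire those aliquots, and make the next batch with 10 to 15% glycerol, stored at minus 80 and thawed only once.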